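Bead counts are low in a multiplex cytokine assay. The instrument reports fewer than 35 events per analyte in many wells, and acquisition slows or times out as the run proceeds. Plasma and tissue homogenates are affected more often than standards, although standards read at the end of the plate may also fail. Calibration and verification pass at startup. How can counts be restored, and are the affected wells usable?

The likeliest cause is sample debris progressively clogging the probe and aggregating beads, which explains why late standards fail despite a good startup. Remove and sonicate the probe, run the manufacturer's cleaning routine, and reset probe height for your plate. Spin thawed samples at 10,000 to 16,000 g for 10 minutes at 4°C, avoiding the pellet and lipid layer. Dilute plasma at least twofold as the kit allows, and bring homogenates to about 0.5 to 1 mg/ml protein.

Beads may also be settling during acquisition or getting lost in washes. To distinguish these, read fresh beads in buffer immediately after a failing well. Low counts implicate the probe or fluidics. If those read normally, resuspend the failed wells in 100 µl reading buffer, shake at about 800 rpm for five minutes and reread. Recovery suggests settling, so read half a plate at a time. Otherwise, look for aggregates outside the doublet gate, and allow two minutes on the magnet before decanting. Request service if clean beads still fail after cleaning.

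Judge usability per analyte. Counts of 35 or more are generally fine, while 20 to 34 can serve as flagged exploratory data if duplicates agree within about 20% and controls pass. Rerun anything below 20, along with samples that depend on a failed curve. Any validated cutoff takes precedence.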